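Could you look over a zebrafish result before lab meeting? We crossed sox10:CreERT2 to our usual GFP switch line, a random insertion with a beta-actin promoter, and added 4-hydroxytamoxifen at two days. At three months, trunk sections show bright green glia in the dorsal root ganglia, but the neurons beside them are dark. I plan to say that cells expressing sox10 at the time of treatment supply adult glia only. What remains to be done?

Test the reporter first, because a descendant stays dark if its cassette never switched or later fell silent. Repeat the cross using a reporter with another insertion site and promoter. Changing only the driver would preserve any blind spot.

For each reporter, also induce a ubiquitous CreERT2 at two days. At three months, divide labelled ganglion neurons by all marker-positive ganglion neurons. Claim "glia only" just where this control approaches 100% and your driver still leaves neurons dark.

This caution draws on mouse work, where labs' findings vary, so let your control fish decide.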